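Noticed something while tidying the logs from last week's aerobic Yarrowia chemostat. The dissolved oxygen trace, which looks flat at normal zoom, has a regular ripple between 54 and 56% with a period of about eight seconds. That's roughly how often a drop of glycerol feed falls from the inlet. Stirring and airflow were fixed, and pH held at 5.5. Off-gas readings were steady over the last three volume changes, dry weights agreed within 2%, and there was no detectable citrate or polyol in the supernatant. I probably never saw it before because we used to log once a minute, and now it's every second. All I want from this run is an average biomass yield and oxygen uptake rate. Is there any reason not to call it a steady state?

No, I'd call that a steady state. Stable off-gas over three volume changes, dry weights within 2% and constant pH are the evidence that matters, assuming the usual five or so volume changes had passed since you last changed conditions.

Your explanation for the ripple is very likely right. Each drop delivers a little glycerol, respiration briefly rises, and dissolved oxygen recovers before the next one. Logging once a minute would have made that look like slight noise. The probe probably smooths the true swing somewhat, but at 55% you have ample margin above oxygen limitation, and an eight-second cycle averages out over a residence time of hours.

Go ahead and average over those last three volume changes. Calculate the yield as dry weight divided by the difference between feed and residual glycerol concentrations, allowing for dilution by base if that was appreciable. Take oxygen uptake from the inlet and outlet gas balance, using the inert gas balance to correct the outlet flow, and divide by the total biomass in the vessel for the specific rate. In the methods, it's enough to say that feed was added dropwise and dissolved oxygen stayed at 55 ± 1%.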